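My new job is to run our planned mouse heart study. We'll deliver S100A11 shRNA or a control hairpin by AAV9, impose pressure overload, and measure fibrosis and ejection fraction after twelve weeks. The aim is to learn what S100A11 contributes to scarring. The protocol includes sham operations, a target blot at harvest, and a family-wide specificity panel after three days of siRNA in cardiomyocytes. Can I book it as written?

The panel and the outcome belong to different settings and timescales. A tissue deprived of one protein for months may adjust others in ways that cultured cells never show over a weekend. Any such change becomes part of the treatment without appearing in its validation.

Here I'd trust the cardiomyocyte panel and attribute all the lost scarring to S100A11. If a relative that supports fibrosis also declined in the hearts, that claim would be too large.

The liver gives me a specific candidate. There, sustained S100A11 knockdown can reduce S100A10 protein although short cultures and qPCR look normal. Losing S100A10 lessens liver fibrosis, while labs get mixed results on fat. Nobody knows what links the two proteins, so I can't assume either the coupling or its consequences in heart.

Before booking, I'll add a one-month pilot with about eight mice per vector. Each heart will get paralog-specific blots and RT-qPCR for S100A11 and S100A10, as will the twelve-week hearts. If S100A10 holds at both times, this concern is settled. If it drops, I'll add an S100A10-only knockdown of matching depth, and attribute any benefit to the treatment until we've tested it with S100A10 restored.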